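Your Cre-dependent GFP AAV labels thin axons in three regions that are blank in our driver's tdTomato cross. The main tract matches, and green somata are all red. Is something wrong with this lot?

The lot is very likely fine. Green somata that are all red, together with a matching main tract, are what you expect from correct Cre-dependent expression. A leaky preparation would typically give green cells without tdTomato around the injection site.

The likeliest explanation is sensitivity. Your cross usually expresses tdTomato from one genomic copy, whereas an infected neuron can carry many viral genomes. Thin axons hold little cytoplasm, so they can be visible with the virus and below detection in the cross. The difference is larger if the GFP is membrane-targeted, or if you are comparing antibody-stained GFP with native tdTomato.

To confirm this, stain sections from an injected reporter animal with anti-RFP at about 1:1000 and a far-red secondary. Take confocal stacks of the three regions with a 40x or 60x high-aperture objective, scanning channels sequentially. Set the exposure for the fine fibers and let the main tract saturate, because settings chosen for the tract will hide them. Finding tdTomato in the green axons settles it. If it remains undetectable, follow the fibers through serial sections to see whether they branch from the labeled tract.

While you are there, look for green somata in and beyond those regions. Some serotypes travel retrogradely, so distant Cre-positive neurons could contribute axons that you would otherwise assign to your injection site. If the somata are confined to your target, you can reasonably treat the three regions as projections of that population, and reproduce them in about three animals. A Cre-dependent synaptophysin fusion would show whether they contain terminals or only passing fibers.

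For publication, include the usual Cre-negative littermate with the same dose, survival time and staining. A few faint cells at the injection site are common at high titer and generally decline with a three- to fivefold dilution. Substantial axon labeling in that control would be a reason to send us the lot number and images. Otherwise, keep using this lot.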